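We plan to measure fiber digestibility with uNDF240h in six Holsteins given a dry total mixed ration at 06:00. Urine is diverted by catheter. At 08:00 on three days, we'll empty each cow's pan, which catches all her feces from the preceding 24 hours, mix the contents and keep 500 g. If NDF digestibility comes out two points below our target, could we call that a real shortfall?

Best answer: Urine contamination is the obvious worry, but your catheters deal with that.

Your collection does fall at one fixed hour, and anything with a daily rhythm can be misjudged that way, provided the sample represents only part of the day. In cows fed like yours, fecal uNDF240h tends to bottom out 0–4 hours after feeding and peak near 12, probably because digesta move unevenly. A fresh grab sample at 08:00 would therefore understate digestibility.

But your 500 g comes from the whole day's output, with peak and trough already mixed in. Grab samplers collect at 8 hours, or at 12 and 24, to approximate what your pan already holds. Keep the 08:00 routine, calculate as usual, and report a shortfall if the confidence interval across cows excludes the target.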